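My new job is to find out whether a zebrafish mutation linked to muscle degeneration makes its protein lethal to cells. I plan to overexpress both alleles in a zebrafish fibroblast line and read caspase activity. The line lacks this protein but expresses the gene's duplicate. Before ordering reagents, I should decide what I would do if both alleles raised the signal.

I couldn't clear the mutation on that basis. In human HeLa cells, normal JIP3 kills with the help of its paralog JIP4, obscuring a harmful variant. My duplicate might do likewise, so I'll blot for it. If it's present and wild type kills, I'll run vector and both alleles with control or duplicate-targeting siRNA, verifying depletion and equal expression. Rescue of wild type alone, relative to similarly treated vector, would support a toxic gain of function. Matching responses or sick vector cells would send me to inducible expression. I'll order two independent siRNAs so I can confirm any rescue.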